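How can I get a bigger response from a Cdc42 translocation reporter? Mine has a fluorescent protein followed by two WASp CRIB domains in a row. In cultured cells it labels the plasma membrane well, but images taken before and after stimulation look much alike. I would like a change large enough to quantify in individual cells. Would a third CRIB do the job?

I would rearrange the domains before adding any. Two consecutive WASp CRIBs can already be at the membrane in unstimulated cells, weak promoter or not, which probably limits further movement. Repetition helps rhotekin-based Rho probes, but here it may also strengthen weak lipid binding. Nobody should take that mechanism as proven, and the effect itself has only been described qualitatively for one construct.

Make three versions: one CRIB on a monomeric tag, a CRIB on each side of the tag, and one CRIB on dimericTomato. The last two supply two binding domains while partly avoiding the resting rim. View each in unstimulated cells next to a tag-only control, and keep those that look mostly cytosolic.

Then bring the ITSN1 catalytic region to the membrane with rapamycin and record for about five minutes. Choose faint cells, since surplus probe masks movement. Percent cytosolic loss is 100 × (1 − after/before), after background correction. Expect around 15%, 20% and 30%, respectively, which makes the dimer your likely winner.

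Finally, confirm a rising membrane-to-cytosol ratio, exclude shape changes with a membrane marker, and check that Rac and Rho activators give no response.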